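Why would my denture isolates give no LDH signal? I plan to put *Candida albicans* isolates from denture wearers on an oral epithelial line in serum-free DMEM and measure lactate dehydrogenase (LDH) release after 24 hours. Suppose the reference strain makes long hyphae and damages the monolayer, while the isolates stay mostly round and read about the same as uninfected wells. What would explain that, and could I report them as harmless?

Most people would first add more yeast. That is worth trying, but vary the medium on the same plate.

Vaginal isolates from one collection can filament poorly in shaken, serum-free DMEM while the reference forms hyphae, yet most filament in buffered RPMI-1640. For oral isolates on cells, this is only a possibility. Damage in RPMI depends on the hyphal toxin candidalysin, so missing hyphae could explain your readings. So could buffering, culture format and a dose too low for weak strains. Evidence of failed DMEM damage assays is anecdotal, and RPMI isn't a proven fix.

If your cells tolerate RPMI, test the reference and four to six isolates under CO₂ in both media, without serum or phenol red. Use one yeast per 100 epithelial cells and one higher dose, with uninfected and full-lysis wells for each medium. Inspect hyphae at 4 and 24 hours, then read LDH.

Don't report harmlessness yet. Keep DMEM if the higher dose reveals the isolates without saturating the reference signal, and switch if only RPMI reveals them.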